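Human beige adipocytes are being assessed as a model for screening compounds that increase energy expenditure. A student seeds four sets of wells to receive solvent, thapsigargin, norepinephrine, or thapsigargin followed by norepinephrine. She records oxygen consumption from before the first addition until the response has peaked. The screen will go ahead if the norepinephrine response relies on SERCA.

Question 1. Can she isolate the hormone response by subtracting the thapsigargin wells from those given both compounds?

Answer. That works only if the two effects add. Thapsigargin may raise resting respiration while norepinephrine still drives the cells to their usual peak. If the drug alone covered a quarter of that climb, subtraction would suggest 25% inhibition despite identical stimulated rates.

Question 2. What should she calculate?

Answer. She needs group means before treatment (B), after thapsigargin or solvent (D), and at the hormone peak (P). D − B reveals the drug's own effect. The sensitive fraction is 1 − (P − B)drug / (P − B)solvent. A reduced P − D with an intact P − B does not establish dependence.

Question 3. What would justify starting the screen?

Answer. P − B should fall in healthy cells, and SERCA2 knockdown should agree. If the peaks match, she should use FCCP to check for a respiratory ceiling. The limited evidence comes from mouse UCP1-knockout brown adipocytes, so she must measure the shift in her human cells.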